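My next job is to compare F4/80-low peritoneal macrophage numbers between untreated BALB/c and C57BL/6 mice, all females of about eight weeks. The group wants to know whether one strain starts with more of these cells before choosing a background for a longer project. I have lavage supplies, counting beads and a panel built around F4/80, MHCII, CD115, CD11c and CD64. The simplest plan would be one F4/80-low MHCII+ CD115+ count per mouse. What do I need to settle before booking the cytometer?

A count like this arises by adding up every cell that shares a surface marker, whatever its origin. In resting C57BL/6 mice, my proposed gate would collect CD11c− macrophages along with a CD11c+ subset that is itself mixed. Part of that subset is monocyte-derived macrophages, and the rest is probably conventional dendritic cells (cDCs). An apparent strain difference in macrophages could therefore come from the wrong cells. My CD64 antibody won't separate them, and I can't just cut out CD11c+ events without losing real macrophages.

I need intracellular RELMα, which marks the members of that subset that rely strongly on CCR2 for replenishment, as monocyte-derived cells do. Here is my procedure.

1. I will stain viability and surface markers first, then fix, permeabilize and stain RELMα.
2. I will draw the positive boundary from a fluorescence-minus-one control.
3. I will exclude dead cells, T cells, B cells, neutrophils and eosinophils, and keep F4/80-low MHCII+ cells.
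4. I will count CD115+ CD11c− cells as macrophages and CD115− CD11c+ cells as cDCs.
5. I will divide the CD115+ CD11c+ cells by RELMα. In C57BL/6, the positives join the macrophage total and the negatives get a separate entry as probable cDCs.

Two things limit my reading. A negative stain doesn't prove a cell is a cDC, because monocytes are negative as well and some of their descendants might not have turned RELMα on yet. Also, the split is established for resting young adult C57BL/6 mice, with the lineage evidence from females, and it isn't established for BALB/c. I will collect the same fractions in BALB/c but name its double positives by their staining alone.

Finally, I will compare the strains with the RELMα− double positives included and then excluded. If the answer holds, it doesn't hinge on their lineage. If it changes, I will take both versions to the group. I'm ordering the antibody today.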